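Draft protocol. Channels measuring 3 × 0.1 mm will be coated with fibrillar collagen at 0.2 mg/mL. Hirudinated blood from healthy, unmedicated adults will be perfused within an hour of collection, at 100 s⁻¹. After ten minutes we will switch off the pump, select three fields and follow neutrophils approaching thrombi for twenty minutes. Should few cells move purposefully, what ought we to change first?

Comments. Ageing blood is the usual suspect, but one hour is comfortably inside the three-hour limit.

More significant is that observation begins after the system's supply has been cut. A pattern maintained by continual delivery and removal decays when those cease, however well its visible source survives.

Flow brings platelets to these thrombi and probably stretches their secretions into plumes that neutrophils climb. With the pump off, healthy cells slow and lose their upstream bias, so normal donors would seem to have poor chemotaxis. Having thrombi present is not enough, and the first change is to keep blood flowing over them during tracking.

1. Label the blood directly with 1 µM DiOC6 and 2 µg/mL Hoechst.
2. Load 0.9 mL per channel, plus dead volume.
3. Perfuse at 30 µL/min for ten minutes, then record for twenty without touching the pump.
4. Confirm thrombus growth and an upstream bias in the crawling cells.
5. Keep stopped flow as a negative control in a separate channel.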